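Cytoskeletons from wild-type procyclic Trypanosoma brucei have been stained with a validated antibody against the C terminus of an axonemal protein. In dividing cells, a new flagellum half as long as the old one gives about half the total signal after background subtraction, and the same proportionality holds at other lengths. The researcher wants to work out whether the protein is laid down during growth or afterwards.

The signal comes from protein made by an unedited gene. Matching brightness can mislead when a C-terminal tag replaces the 3′ untranslated region or alters interactions in living cells, but an antibody applied afterwards cannot change when the protein arrived.

The ordinary calculation therefore holds. Total signal is S = kρL, where k is staining efficiency, ρ is protein density and L is length. Taking k as shared within a cell gives ρnew/ρold = (Snew/Sold) × (Lold/Lnew). Here that is ½ × 2 = 1. Growing flagella already carry the mature density, supporting incorporation during assembly.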